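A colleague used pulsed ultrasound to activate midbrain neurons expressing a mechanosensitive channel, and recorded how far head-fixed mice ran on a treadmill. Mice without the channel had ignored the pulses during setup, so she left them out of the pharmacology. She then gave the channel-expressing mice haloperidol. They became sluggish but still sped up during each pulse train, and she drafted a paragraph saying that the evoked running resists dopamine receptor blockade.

Pulsed ultrasound can be audible to mice, and her channel-free animals only met it undrugged. A drug can change the response to stimulus delivery itself, so sluggish mice might run at a sound they normally ignore. Whether that happens here needs measuring. She should test both groups with haloperidol and vehicle, using identical pulses, and calculate stimulation minus baseline speed for each session. Resistance requires the drugged channel mice to gain more speed than the drugged channel-free mice, with a confidence interval for that difference lying above zero. Until then, her conclusion is unsupported.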